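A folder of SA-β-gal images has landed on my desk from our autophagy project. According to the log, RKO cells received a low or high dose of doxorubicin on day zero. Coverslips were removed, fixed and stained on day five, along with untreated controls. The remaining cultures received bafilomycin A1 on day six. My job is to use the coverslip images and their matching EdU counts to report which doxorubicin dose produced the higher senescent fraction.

I will score the blue cells as usual, because these coverslips were fixed a day before any bafilomycin was added. Cells that have been through that inhibitor can lose the stain for a week while remaining large and rich in p21, and they would need scoring by size, DNA content and arrest markers. A later treatment cannot affect coverslips already removed. So I will hide the dose labels, set one cutoff against untreated cells, and calculate positives over total cells for each replicate. The EdU counts will provide my routine check on arrest.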